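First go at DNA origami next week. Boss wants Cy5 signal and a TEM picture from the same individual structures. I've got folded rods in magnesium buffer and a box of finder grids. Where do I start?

Start by getting well-separated rods by negative stain alone, then add fluorescence. For the matched experiment, image Cy5 first and stain afterwards, because uranyl stain and the electron beam can both kill the signal.

Check that your rods include Cy5 staples and that your grids have a continuous carbon film, since finder grids also come bare. Remove excess staples by PEG precipitation or 100 kDa spin filtration, keeping your usual magnesium concentration. An agarose gel scanned for Cy5 should show a labelled rod band with little free staple.

Glow discharge the grids for about 30 seconds, apply 5 µL for one to two minutes, and blot from the edge. Touch to a drop of 2% uranyl formate or acetate, blot, stain on a second drop for 30 seconds, then blot and dry. Have your facility show you uranyl handling, as it is toxic and radioactive. Try 1 nM to check folding, then roughly 10, 30 and 100 pM for matching. You want rods at least 1 to 2 µm apart so each gives its own spot.

For the real run, include sparse 100 nm multicolour fluorescent beads as landmarks visible in both microscopes. After adsorption, wash with magnesium buffer to remove loose rods. Mount in that buffer with a thin spacer, carbon facing the coverslip, and use a high NA immersion objective with enough working distance, roughly 640 nm excitation and a sensitive camera. Focus on the beads to spare the Cy5, and save fluorescence and brightfield images of five to ten lettered squares. Float the coverslip off with buffer, retrieve the grid and stain it.

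At the TEM, find the letters, match the beads, then zoom in, remembering that the view may be mirrored. Carbon quenches nearby dyes, so test visibility before booking time. If the signal is weak, try the Formvar face of a Formvar/carbon grid, or refold with ten or more Cy5 staples per rod.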